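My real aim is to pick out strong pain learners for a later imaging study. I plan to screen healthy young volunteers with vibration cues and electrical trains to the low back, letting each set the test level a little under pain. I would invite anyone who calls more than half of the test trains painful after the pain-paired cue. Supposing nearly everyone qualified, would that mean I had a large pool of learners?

It would not, because self-set trains in this procedure draw about three quarters painful reports overall, and mostly hurt after either cue. My cutoff could admit people who never distinguished the cues. I need each person's difference between cues, using an identical test train.

Before screening, I will pilot computer-delivered test trains among the conditioning trials, aiming for about 50% painful across cues. If the rate is high, I will try two pulses or a lower calibration target, then pilot again to see whether that worked. Invitations will rest on the cue difference.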